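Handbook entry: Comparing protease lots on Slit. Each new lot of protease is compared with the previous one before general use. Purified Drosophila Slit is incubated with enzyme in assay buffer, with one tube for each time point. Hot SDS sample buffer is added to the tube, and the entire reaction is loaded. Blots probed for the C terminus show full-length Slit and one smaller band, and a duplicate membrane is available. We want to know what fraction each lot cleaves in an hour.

These bands arise because cleavage splits Slit in two, and the antibody recognizes both the uncut protein and the piece carrying its epitope. Their intensities reflect cleavage as long as both forms reach the gel and are detected comparably.

That condition can fail in cleared embryo lysates, where a missing C-terminal band cannot measure cleavage. Some labs see the fragment near 80 kDa without collagenase, while others rarely see it until digestion reveals it near 40 kDa. The reason is unknown, so anyone using embryos should check their own preparation. Look at both sizes and the N-terminal fragment, then examine the dissociation medium, the insoluble pellet, and cells treated with and without collagenase.

Here the protein is purified and the entire reaction is loaded. There is no matrix to hold a fragment and no discarded fraction, so ordinary densitometry is appropriate.

1. Run both lots beside a reaction without enzyme, because this reveals any fragment already in the Slit stock.
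2. Probe the duplicate membrane for the N terminus, because a partner near 150 kDa supports cleavage at the expected position.
3. Include a dilution series and use unsaturated exposures, because intensity tracks amount only within the linear range.
4. Subtract local background from the full-length and C-terminal bands, because background inflates weak signals most.
5. Check that their sum stays roughly constant over time, because drift suggests unequal detection or further breakdown.
6. Calculate the cleaved fraction as fragment / (fragment + full-length). Take both values from the same lane and antibody, so that loading differences cancel.
7. Compare the one-hour values across replicate reactions, and inspect earlier points too, because lots of different activity look alike once the substrate runs out.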